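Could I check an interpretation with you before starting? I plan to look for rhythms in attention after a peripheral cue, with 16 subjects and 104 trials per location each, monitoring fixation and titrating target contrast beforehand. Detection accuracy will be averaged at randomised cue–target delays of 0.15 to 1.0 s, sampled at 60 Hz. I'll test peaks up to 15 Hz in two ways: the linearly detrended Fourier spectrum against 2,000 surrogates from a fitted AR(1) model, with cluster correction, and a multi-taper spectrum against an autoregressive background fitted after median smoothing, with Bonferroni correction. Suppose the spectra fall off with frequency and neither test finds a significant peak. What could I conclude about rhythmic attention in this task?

Both tests estimate a sloping background from the same 0.85 s record, which gives roughly 1.2 Hz resolution before multi-taper smoothing. A 2–3 Hz rhythm completes only about two cycles, just where drift is strongest, so detrending and background fitting could absorb much of it. Both tests share that weakness, so their agreement doesn't remove it.

You could report no evidence of rhythmicity beyond an aperiodic background. That counts against a strong, consistently cue-locked rhythm at higher frequencies, but says little about 2–3 Hz. I'd simulate rhythms at your trial counts to find what you could detect, and extend the delays to 2–3 s if slow rhythms matter.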